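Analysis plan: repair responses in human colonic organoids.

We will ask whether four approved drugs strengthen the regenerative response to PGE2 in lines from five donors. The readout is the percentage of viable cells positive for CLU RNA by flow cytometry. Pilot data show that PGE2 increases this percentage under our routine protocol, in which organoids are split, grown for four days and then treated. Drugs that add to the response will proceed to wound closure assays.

Dosing time will be settled first. In mouse small intestinal organoids, YAP activates spontaneously for roughly 72 hours after plating. A compound that sustains this activity can enhance PGE2 when added on Day 1 and do nothing when added on Day 3. PGE2 itself works at both ages, so our pilot does not show that four-day cultures can reveal an enhancer. The evidence is limited to melatonin at a high concentration in mouse cultures, and our lines need their own time course.

1. We will stain untreated organoids from each donor for nuclear YAP daily through Day 4, continuing if it has not fallen. Dosing will begin before the decline.
2. Cultures will receive drug or vehicle for 24 hours, provisionally from Day 1, followed by 24 hours of refreshed treatment with or without a nonsaturating PGE2 dose. All four groups will be matched for age to account for the passaging response.
3. We will include 500 µM melatonin as a provisional reference enhancer. If nothing potentiates PGE2, we will consider the assay's sensitivity unproven.
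4. For each donor, we will calculate (combination − PGE2 alone) − (drug alone − vehicle) from the CLU+ percentages. We will report the mean and confidence interval, interpreting reproducibly positive values as more than additive.
5. We will confirm hits by CLU qPCR and measure death directly, since reduced growth may reflect reversible quiescence.
6. For hits and important negatives, we will compare early and late addition with equal exposure lengths, measuring active YAP and its targets. An effect confined to early addition will suggest that the drug sustains existing activity. Direct YAP activators and drugs using other pathways may work at either time.

No drug will be excluded on late dosing alone. It will be recorded as untested during the early period and repeated then, before its dose is changed.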